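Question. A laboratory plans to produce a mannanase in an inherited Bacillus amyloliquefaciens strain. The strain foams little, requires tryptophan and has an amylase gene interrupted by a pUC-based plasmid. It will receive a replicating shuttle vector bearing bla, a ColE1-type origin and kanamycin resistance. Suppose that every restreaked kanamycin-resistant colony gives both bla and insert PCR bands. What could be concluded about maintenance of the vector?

Model answer. The test assumes that a previously modified stock contains nothing resembling what is being added. Such stocks often carry more than the trait for which they are kept, and the extras are then read as experimental effects. In mice kept for slow retinal degeneration, an unnoticed second mutation can cause rapid damage that is ascribed to the first.

Here the extra is whatever remains of the pUC plasmid, probably including bla and its origin. If so, the bla band is uninformative, and the new vector could integrate by homology. The insert band shows that the gene is present but does not locate it. Concluding that all colonies maintain a replicating vector could therefore overstate success.

This is only a suspicion for this strain. It is established, however, that B. subtilis WB800 and WB800N carry chromosomal pBR322-derived DNA, which provides backbone PCR targets and a route to resistance without free plasmid. The laboratory should run bla PCR on its untransformed host, where a band would confirm the remnant. It should then use a host without vector remnants, or miniprep lysozyme-treated candidates alongside the parent. Maintenance can be claimed when uncut DNA shows free plasmid and a digest matches the original vector completely, with neither signal in the parent.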